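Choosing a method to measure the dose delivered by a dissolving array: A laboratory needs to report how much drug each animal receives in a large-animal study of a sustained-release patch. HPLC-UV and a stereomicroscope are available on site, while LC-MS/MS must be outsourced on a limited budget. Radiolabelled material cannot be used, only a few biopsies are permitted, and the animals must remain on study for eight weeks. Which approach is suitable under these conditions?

Spend the LC-MS/MS budget on a sparse plasma profile from each animal, supported by HPLC-UV mass balance. Load minus residue is only an upper bound, because unrecovered drug counts as delivered.

1. Assay six to ten unused patches from the same batch to establish the load.
2. Validate extraction from spiked patches, dressings and swabbed excised skin, aiming for at least 90% recovery. Check the balance by extracting treated excised skin.
3. At removal, swab each site, then assay the swabs, patch and dressing.
4. Photograph the needles under the stereomicroscope to flag failed applications, though height loss alone doesn't measure dose. Attached tips suggest shallow insertion or too short a wear time.
5. Calculate absorbed dose as intravenous dose × patch AUC / intravenous AUC (area under the plasma curve), using existing intravenous data for that species or a small reference group. Report mg and mg/kg, with uncertainty.

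Save the biopsies for drug still in the skin at week eight.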